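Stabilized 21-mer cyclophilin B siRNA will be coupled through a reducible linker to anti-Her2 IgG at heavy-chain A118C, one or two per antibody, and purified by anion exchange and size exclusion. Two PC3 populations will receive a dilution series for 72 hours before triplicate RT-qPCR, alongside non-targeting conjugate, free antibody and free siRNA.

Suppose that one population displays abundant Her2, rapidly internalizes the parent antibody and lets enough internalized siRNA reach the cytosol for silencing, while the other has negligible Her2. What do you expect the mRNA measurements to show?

The straightforward expectation is a dose-dependent fall in cyclophilin B mRNA in the Her2-rich cells, with little or no change in the cells lacking Her2. The antibody carries the siRNA in, reduction of the linker releases it, and the portion reaching the cytosol loads into RISC. Seventy-two hours is ample time for the transcript to fall.

One thing that could undo this is the cargo itself. Rapid uptake is specified for the parent antibody, whereas the conjugate carries roughly 14 kDa and about 40 negative charges per duplex. If that impaired Her2 binding, poor silencing could be mistaken for a failure of intracellular delivery.

To change the outcome, though, the RNA would have to obstruct the binding sites or weaken affinity so much that even the upper doses left most receptors empty. Neither is likely here. A118C lies at the start of the CH1 domain, away from the antigen-binding loops, and site-specific attachment of only one or two duplexes leaves those loops unmodified. At physiological salt concentration, charge is screened over roughly a nanometre, which limits repulsion from the cell surface. The antibody also remains bivalent, and its antigen is abundant. A modest affinity loss would mainly shift the curve towards higher concentrations, which a dilution series accommodates, without erasing the difference between the populations.

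The straightforward expectation therefore holds. In the Her2-rich cells, normalized cyclophilin B mRNA should decline with dose towards a plateau, whose depth depends on how much siRNA escapes the endosomes and cannot be predicted from these details. The cells with negligible Her2 should stay near baseline. Non-targeting conjugate, free antibody and free siRNA should give essentially no knockdown in either population, supporting silencing through Her2-mediated delivery.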